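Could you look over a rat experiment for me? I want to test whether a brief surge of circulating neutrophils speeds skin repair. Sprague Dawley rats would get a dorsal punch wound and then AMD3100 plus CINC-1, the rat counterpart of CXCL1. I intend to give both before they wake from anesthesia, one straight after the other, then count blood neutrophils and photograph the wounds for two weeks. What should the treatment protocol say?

Separate the two injections, and try the schedule before you wound the cohort. In mice, including wild types, AMD3100 and CXCL1 given at the same moment are rapidly fatal, perhaps because their effects arrive together. With AMD3100 given 20 minutes earlier, mice show no sign of harm. Not all labs see the same thing, and rats could respond differently to either schedule, so I would proceed as follows.

1. Decide whether the question requires the pair. CXCL1 alone raises mouse blood neutrophils roughly eightfold, and the spaced combination almost doubles that. If any large surge will do, CINC-1 alone may be enough. KRH3955 alone, at 2.5 mg/kg intravenously, also mobilizes in mice, though I wouldn't assume it is gentler or stronger.

2. If you need both, work from the mouse schedule of AMD3100 at 5 mg/kg intraperitoneally, a 20-minute wait, and chemokine at 40 µg/kg intravenously. Treat those figures as a starting point, and agree on rat doses with your veterinarian.

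3. Make the wait its own line on the surgery sheet, so that nobody drops it to shorten the anesthesia.

4. Dose a few rats with the spaced pair, alongside rats given AMD3100 only, CINC-1 only and vehicle. Use the routes and anesthetic planned for the real experiment. Observe them continuously, with approved humane endpoints, and follow their breathing closely while anesthesia hides other signs.

5. Count blood neutrophils before treatment and 1, 2 and 3 hours afterward. The pair has to beat both single drugs to justify using it.

If any rat becomes unwell, or the pair adds nothing, revise the dosing or pilot KRH3955 by itself. If the rats stay healthy and the pair gives the highest counts, start the wound study on that exact schedule.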